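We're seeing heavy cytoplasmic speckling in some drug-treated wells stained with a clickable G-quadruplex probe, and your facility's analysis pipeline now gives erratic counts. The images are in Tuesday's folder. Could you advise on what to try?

From your description alone, my best guess is that the speckles are disrupting nuclear segmentation or shifting an automatic threshold. Overlay the masks and detected spots on a few affected and control images to see which.

- If the outlines are wrong, segment on the nuclear stain alone and count only inside slightly shrunken masks.
- If detection varies, subtract local background and fix one threshold from your controls, with per-image rescaling off.
- If speckles overlie nuclei, use confocal slices rather than projections, or fall back on blinded manual counts.

Score the cytoplasm separately, since the speckles could reflect RNA G4s in stress granules or probe trapped in lysosomes. Even the destabilizer PhpC may raise cytoplasmic foci in pre-extracted, fixed cells stained with azMultiTASQ, so if those wells received it, compare them with PhpC alone. Next time, include drug-treated wells given click reagents without probe. Speckles there suggest dye deposits or drug fluorescence.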